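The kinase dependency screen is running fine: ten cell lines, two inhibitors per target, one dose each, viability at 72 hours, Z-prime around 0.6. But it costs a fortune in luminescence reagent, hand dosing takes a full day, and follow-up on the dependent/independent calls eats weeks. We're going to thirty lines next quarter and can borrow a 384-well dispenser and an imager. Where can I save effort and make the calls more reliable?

Move to 384 wells and imaged nuclear counts, and spend the savings on dose curves, since single-dose calls are probably driving your follow-up.

1. Dispense six to eight half-log doses in duplicate, with randomised positions, DMSO and kill controls, and no samples in edge wells.
2. Replace luminescence with Hoechst and a dead-cell stain, seeding so controls stay subconfluent at 72 hours.
3. Count a time-zero plate and calculate growth rate (GR) metrics, so slow lines don't look falsely resistant.
4. Call dependence only when both inhibitors agree at on-target concentrations. If neither works, record "insensitive" until you know the target was inhibited, since both drugs can fall short in one line, for example through efflux. Check these lines and any disagreements against DepMap, and reserve target phosphorylation assays and CRISPR for those that matter.

Before scaling up, run three familiar lines both ways and check that Z-prime stays above 0.5. Keep luminescence, at reduced volume, for lines that clump or detach.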